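It is tempting to read a low count as proof that mobile DNA elements seldom carry neighbouring sequence with them. But searches that require a minimum length and a unique genomic match omit real segments that are tiny or duplicated. Whenever a definition excludes some true members, the tally falls short.

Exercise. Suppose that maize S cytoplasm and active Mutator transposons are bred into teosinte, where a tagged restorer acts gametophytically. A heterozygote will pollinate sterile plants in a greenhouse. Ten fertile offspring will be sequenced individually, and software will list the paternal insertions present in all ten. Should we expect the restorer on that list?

Solution. Not dependably. Presence in every offspring is another rigid definition, with the causal insertion standing where the tiny segment stood. In CMS-S maize, new restorers arise and are strongly selected through pollen, producing fertile plants that lack the parental one. We should suspect this in teosinte, although its rate is unknown. A hypothetical 5% would remove the right insertion from about 40% of such lists.

Short segments can be found by closer inspection, but these absences would be real and need a genetic test. Begin by keeping insertions found in eight or more plants. Confirm exceptions by PCR and, if the original restorer is seed-lethal when homozygous, cross them with S-cytoplasm heterozygous carriers. Allelic restorers should give about half defective seeds. A new, nonallelic restorer should give normal seeds, leaving the candidate in contention.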